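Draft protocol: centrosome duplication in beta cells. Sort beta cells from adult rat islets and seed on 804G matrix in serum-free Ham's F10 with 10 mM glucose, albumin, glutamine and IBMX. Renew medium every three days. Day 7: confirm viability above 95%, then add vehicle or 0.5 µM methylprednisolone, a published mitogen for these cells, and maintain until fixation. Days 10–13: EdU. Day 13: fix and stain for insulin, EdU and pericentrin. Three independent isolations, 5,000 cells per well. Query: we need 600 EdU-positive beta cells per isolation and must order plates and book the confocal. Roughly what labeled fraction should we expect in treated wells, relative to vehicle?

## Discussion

Your target of 600 cells is 12% of one well, assuming every seeded cell stays attached. Adult beta cells divide rarely, so the plate order depends heavily on whether the steroid works on this schedule.

Glucocorticoids can harm beta cells, but I would not expect toxicity to dominate at a mitogenic dose in adult rat cells. Sorting makes fibroblast overgrowth a small concern, and insulin staining excludes stragglers. Three days of EdU could slow cycling, though it should still mark cells that enter S phase.

What bothers me is the week before treatment. The cells spend it spreading on matrix, secreting insulin into their medium, and responding to 10 mM glucose with cAMP raised by IBMX. Sustained stimulation changes their metabolism and can itself recruit cells into division. If the steroid acts by bringing a limited, glucose-responsive subset into cycle, then by day 7 that subset may already have been recruited or have adapted out of its responsive state. Meanwhile, vehicle labeling could be rising. Viability above 95% would reveal none of this, and an effect obtained soon after isolation need not carry over.

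Your labeling window adds to the uncertainty, since it opens three days after the steroid arrives and could miss a brief wave. I cannot establish that the response disappears, but I think substantial weakening is more likely than a full response.

I would therefore budget for treated wells labeling at about the vehicle level, a ratio near one, with moderate confidence at best. As a planning assumption, take 2% labeled and 3,000 scorable cells per well, which means ten wells per condition per isolation. Before booking the confocal, run one pilot comparing steroid started on day 1 with steroid started on day 7, each with its own vehicle and EdU three to six days after addition. Adopt the early start if it performs better, and size the order from those counts.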